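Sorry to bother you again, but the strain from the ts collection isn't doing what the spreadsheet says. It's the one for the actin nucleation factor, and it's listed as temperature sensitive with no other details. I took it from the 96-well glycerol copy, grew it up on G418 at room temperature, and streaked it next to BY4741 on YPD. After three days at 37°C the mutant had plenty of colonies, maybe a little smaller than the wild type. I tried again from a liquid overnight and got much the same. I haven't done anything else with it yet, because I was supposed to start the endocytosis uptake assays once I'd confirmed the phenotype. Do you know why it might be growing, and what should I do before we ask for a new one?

Most likely the allele is just leaky at 37°C. Collection strains vary widely, some need 38 or 39°C, and streaks hide partial defects. A slightly cool incubator makes this worse, so check it with a thermometer in water beside the plates.

The other possibility is a mixed or wrong stock, since 96-well copies pick up neighbours and suppressors. G418 won't protect you, because it selects the linked marker, which the neighbours also carry.

To tell these apart, streak the glycerol stock for single colonies at 25°C and pick six to eight, including small ones. Spot fivefold dilutions from OD600 0.2 on YPD at 25, 35, 37 and 38.5°C, alongside BY4741 and a reliable ts strain, and score on days one and two. If all are similarly impaired, it's a weak allele. If they differ, the stock is mixed, so freeze a tight isolate. If the ts control also grows, suspect the incubator. Don't skip the 35°C plate, since some alleles of the polarity gene BOI1 fail there yet grow at 37°C, perhaps because heat responses compensate, though that's a long shot for your gene.

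If all look like wild type at every temperature, check the plate orientation, look up the allele in SGD and sequence the gene. Request a replacement, or another allele, if the mutation is missing or the published phenotype won't reproduce.

A verified weak allele may still suit you, because endocytosis can fail while growth continues. Pilot the uptake assay after 30 minutes at 37°C, or whichever temperature gave the clearest defect, with BY4741 alongside.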